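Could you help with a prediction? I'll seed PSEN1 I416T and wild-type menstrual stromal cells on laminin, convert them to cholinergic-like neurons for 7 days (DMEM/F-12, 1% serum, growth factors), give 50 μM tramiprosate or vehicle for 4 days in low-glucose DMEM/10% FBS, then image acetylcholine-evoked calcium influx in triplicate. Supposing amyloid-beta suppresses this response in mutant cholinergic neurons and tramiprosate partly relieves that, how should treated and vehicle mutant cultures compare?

I first ask what separates the two mutant groups besides amyloid relief. Both spend four days in 10% serum without differentiation factors, so some drift from the cholinergic-like state is possible. That drift is shared, but it would fail to cancel if it erased the acetylcholine response or if tramiprosate changed which cells persisted. The first would require near-complete loss of responsiveness within four days, and I have no particular reason to expect either. Partial drift would mostly alter the size of the difference. Wild-type vehicle cultures will show whether the response survives, and ChAT staining at days 7 and 11 would check identity.

I also wonder about tramiprosate's activity at GABA receptors, which only the treated cells experience. If it shifted resting calcium, normalising to baseline could distort the comparison. These stromal-derived cells are unlikely to have strong GABA signalling, though, and imaging in drug-free buffer should leave little acute effect. Treated wild-type cultures would reveal any general shift.

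On your supposition, I expect tramiprosate-treated mutant cultures to show a larger acetylcholine-evoked calcium rise than vehicle-treated mutants, while remaining below wild type, consistent with partial rescue.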